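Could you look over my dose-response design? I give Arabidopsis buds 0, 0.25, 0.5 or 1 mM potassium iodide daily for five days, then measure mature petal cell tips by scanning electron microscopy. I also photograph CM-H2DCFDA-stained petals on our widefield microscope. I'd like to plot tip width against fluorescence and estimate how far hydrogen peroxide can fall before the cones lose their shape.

Add a superoxide measurement at every dose before fitting that curve. Repeated KI can push superoxide up as H2O2 falls in mature petals, so your horizontal axis may conceal a second variable.

Split stage 14 sibling petals between 40 µM dihydroethidium (DHE) and 10 µM CM-H2DCFDA, each in 50 mM phosphate buffer, pH 7.4. Stain for 30 minutes and rinse the CM-H2DCFDA set three times. Include buds treated with 5 mM n-propyl gallate, which should reduce DHE fluorescence.

Choose the DHE exposure using 1 mM KI petals and the CM-H2DCFDA exposure using zero-dose petals. Confirm that nothing saturates, then leave both alone. Measure the adaxial blade's center, subtract background and express each dye relative to zero dose.

I would expect brighter DHE and dimmer CM-H2DCFDA at 1 mM. Reports from different labs conflict, and lower doses may behave differently, so establish the direction at each concentration. Plot both signals alongside tip width. Wherever both move, you can estimate a KI dose that alters shape, but you cannot call it an H2O2 threshold.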